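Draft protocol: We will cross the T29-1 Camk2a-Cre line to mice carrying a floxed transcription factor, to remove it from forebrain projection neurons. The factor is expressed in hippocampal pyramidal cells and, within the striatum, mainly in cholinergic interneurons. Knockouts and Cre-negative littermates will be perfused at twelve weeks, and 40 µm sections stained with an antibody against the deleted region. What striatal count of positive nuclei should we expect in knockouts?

Comments: A truncated product could ordinarily keep deleted cells looking positive, but your antibody binds the part that is removed.

The forecast depends more on a driver known by its most abundant targets being asked to spare a scarce neighbour. A few recombined cells are easily missed among many, and even brief recombinase expression changes a cell for life.

Cholinergic interneurons make up under 2% of striatal neurons, yet supply most of your signal. If Cre reaches them, a prediction of unchanged counts will be too high, and you could dismiss real deletion as failed staining.

Camk2a-Cre is not necessarily confined to projection neurons. The BAC Camk2a-iCre line recombines in roughly 80% of these interneurons, and can remove 80–90% of positive nuclei while the cells survive. T29-1 was made independently, so a loss there is only a suspicion until you measure it.

1. In controls, co-stain for the factor and choline acetyltransferase (ChAT). Find f, the fraction of factor-positive cells that are cholinergic.
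2. Cross T29-1 to a Cre reporter. At twelve weeks, find r, the fraction of ChAT-positive cells labeled.
3. Predict a knockout-to-control ratio of 1 − f × r, assuming that other expressing cells are spared and old protein has cleared.
4. Count positive nuclei in matched sections, since your locus may recombine differently from the reporter.
5. Count ChAT-positive cells separately, to see whether the neurons remain.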